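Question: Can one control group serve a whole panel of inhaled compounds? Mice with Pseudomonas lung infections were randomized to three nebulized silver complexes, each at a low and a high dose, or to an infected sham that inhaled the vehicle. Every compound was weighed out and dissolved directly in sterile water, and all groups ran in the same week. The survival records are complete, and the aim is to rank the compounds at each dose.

The usual approach is to compare every group with one shared sham, which can mislead when a cosolvent changes how a drug performs. Nebulized DMSO, for example, may erase a silver compound's high-dose benefit without the sham revealing it. Here, however, everything was dissolved in water, so there is no cosolvent to interact with dose and no second vehicle to bridge. Go ahead with the single sham. Subtract its survival from each treated group's survival, attach confidence intervals, compare the survival curves, and rank the compounds at each dose.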